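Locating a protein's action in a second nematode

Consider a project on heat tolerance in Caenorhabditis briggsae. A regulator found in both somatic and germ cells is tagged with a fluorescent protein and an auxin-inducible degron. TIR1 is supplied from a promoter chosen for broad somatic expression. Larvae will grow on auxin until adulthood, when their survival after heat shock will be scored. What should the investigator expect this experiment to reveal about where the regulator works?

Most investigators would first compare survival with and without auxin and credit any difference to the soma. That reading holds only if the germ line keeps its protein, which the choice of promoter cannot guarantee.

In C. elegans, the nominally somatic eft-3p::TIR1 driver can almost completely deplete a germline protein during prolonged treatment. The cause is not settled, and results differ between labs. In C. briggsae this is a possibility to test, and neither sparing nor depletion should be expected in advance.

Image germ cells in treated and untreated animals at the dose, duration and stage used for the heat shock, and confirm somatic loss alongside. Subtract the background of animals without the fluorescent tag. Include tagged animals lacking TIR1, since a driver can lower its target even without auxin.

Preserved germline fluorescence supports a somatic reading and should be reported with the survival data. A signal too faint to judge calls for germline-only and single-tissue drivers. If fluorescence falls, test for a germline role, and accept somatic action only when a different driver or briefer treatment alters survival with germ cells measurably spared.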